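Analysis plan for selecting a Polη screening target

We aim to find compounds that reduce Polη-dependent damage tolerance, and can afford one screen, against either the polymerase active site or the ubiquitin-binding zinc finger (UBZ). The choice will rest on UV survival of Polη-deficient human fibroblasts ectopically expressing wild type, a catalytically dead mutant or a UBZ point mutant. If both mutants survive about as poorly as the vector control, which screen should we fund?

Poor rescue can arise from losing the targeted interaction or from anything else a mutation disturbs. In this system, UBZ point mutants can accumulate poorly on chromatin, while a nuclear-targeted truncation lacking the domain gets there and rescues substantially. The point mutant alone could therefore overstate the value of blocking the UBZ.

The deciding comparison will be between the point mutant and residues 1–511 carrying a C-terminal nuclear localization signal, with expression and localization signals matched. A full-length PIP2 mutant will control for the PCNA-binding motif that the truncation also loses. For every line, we will report survival relative to wild type and vector, together with chromatin association measured by fractionation after UV.

Rescue by the truncation will not establish that ubiquitin binding is dispensable, since losing an inhibitory region or reaching higher nuclear levels might bypass a real need.

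If both designs fail and the truncation retains catalytic activity, the UBZ will remain eligible as probably needed. If only the truncation rescues, we will report a construct-dependent requirement, fund the active-site screen, and revisit the UBZ after testing a domain-only deletion.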